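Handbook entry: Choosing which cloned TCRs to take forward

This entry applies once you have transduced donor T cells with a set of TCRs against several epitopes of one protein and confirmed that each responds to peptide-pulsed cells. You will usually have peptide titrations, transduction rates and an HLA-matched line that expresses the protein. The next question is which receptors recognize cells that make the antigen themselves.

Most people would test everything on that line and discard the nonresponders. However, a line can reveal one epitope and miss its neighbor, costing you every TCR against it.

1. From the start, use two unrelated backgrounds carrying the restricting HLA and full-length, epitope-matched antigen, including a high expresser. Scarce antigen may hide a modest-avidity TCR, and background may also matter.
2. Include antigen-negative counterparts, so you can discard TCRs that react to them.
3. Titrate TCR-positive effectors from 1:1 to 1:50. Measure IFN-γ and viability, because killing can accompany weak cytokine release.
4. Reject a nonresponder only on a target that specifically activates another TCR against the same epitope. Pulsing bypasses processing, and other epitopes cannot stand in.
5. Rank within epitopes, adding purified, transduced CD4 cells, because CD8 titrations often look alike.
6. Confirm finalists on disease-relevant cells, since transfectants show only that processing is possible.

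This precaution rests on limited evidence from one HBV epitope. If an entire epitope group fails, check by raising antigen and changing background separately.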